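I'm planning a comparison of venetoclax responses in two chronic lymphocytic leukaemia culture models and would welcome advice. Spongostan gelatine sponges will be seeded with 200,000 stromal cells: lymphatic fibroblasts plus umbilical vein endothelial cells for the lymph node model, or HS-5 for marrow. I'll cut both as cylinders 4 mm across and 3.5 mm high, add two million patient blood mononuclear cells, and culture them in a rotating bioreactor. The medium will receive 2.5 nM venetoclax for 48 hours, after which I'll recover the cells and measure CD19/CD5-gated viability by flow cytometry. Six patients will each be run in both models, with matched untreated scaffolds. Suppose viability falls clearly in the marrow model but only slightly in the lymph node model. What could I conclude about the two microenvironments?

I'll start with the drug. Venetoclax is lipophilic, so some of the 2.5 nM will bind serum proteins, vessel walls and gelatine. That lowers the free concentration, but these losses should be similar in both models, and the marrow response shows that an active dose remains.

Could the fibroblasts and endothelium then keep it out of the lymph node scaffold? Spongostan has large, connected pores, and no cell is more than 1.75 mm from a surface. Even for albumin-bound drug, I estimate equilibration in roughly a few hours to half a day, helped by rotation. To explain the result, the stroma would have to slow entry severalfold or absorb most of the supply. Yet 200,000 cells occupy roughly 1% of the 44 µL scaffold and are unlikely to seal it. With matched dimensions and seeding numbers, selective exclusion is improbable.

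Next I follow the leukaemic cells, which can stay attached, leave for the medium, or die and fragment before reaching the gate. Selective loss of dead cells from the lymph node model could mimic protection. It would have to remove most of the drug-induced deaths in that model alone, however, and both use the same material and recovery step. The matched untreated scaffolds account for baseline survival, while CD19/CD5 gating excludes stroma and T cells. Counting beads and a look at the medium would confirm the balance, but I don't expect a reversal.

I would conclude that the lymph node model protects these patients' cells from 2.5 nM venetoclax over 48 hours better than the HS-5 marrow model does, most likely through stromal survival signals. I would report the paired difference in viability loss relative to each untreated control. This supports the lymph node as a protective niche, although it neither identifies the pathway nor shows that marrow offers no protection.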